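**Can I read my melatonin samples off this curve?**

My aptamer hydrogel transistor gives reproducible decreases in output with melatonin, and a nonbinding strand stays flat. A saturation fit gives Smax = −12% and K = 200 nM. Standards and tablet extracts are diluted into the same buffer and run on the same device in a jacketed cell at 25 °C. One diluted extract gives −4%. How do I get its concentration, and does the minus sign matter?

With a neutral target like melatonin, the output reports the aptamer's change of shape on binding, and either direction is valid. That response can disappear or reverse when a sensor is calibrated at one temperature and used at another. Your standards and extracts share a 25 °C cell, buffer and device, so your curve applies as it stands. Keep the signs and invert it normally: c = K·S/(Smax − S) = 200 × (−4)/(−12 + 4) = 100 nM. That is comfortably below saturation. Multiply by your dilution factor and report the result.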